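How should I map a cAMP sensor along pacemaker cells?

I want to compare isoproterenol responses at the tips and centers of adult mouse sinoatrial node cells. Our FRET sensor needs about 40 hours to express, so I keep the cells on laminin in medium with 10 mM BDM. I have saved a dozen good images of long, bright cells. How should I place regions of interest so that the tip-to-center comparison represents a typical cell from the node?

A map drawn from those images could present an unusual minority as typical. By 40 hours in BDM, these cells shorten and round up much as they do without an uncoupler, although a few still look fresh.

Fix the culture first. Use 20 µM (S)-nitro-blebbistatin, which preserves length and spindle fraction. Ordinary blebbistatin at about 6.5 µM preserves length, but loses some spindles and adds autofluorescence that interferes with FRET. Plate on laminin with the drug and 10% serum. After four hours at 37°C, change to serum-free medium with drug and vector.

Results vary between laboratories, so split about three isolations among your candidate drugs and plain medium. Photograph random wide fields at 0 and 40 hours. Record cells per field, midline length (stating whether round cells count), and 100 × elongated cells / all cells, including round ones.

Once shape holds, wash out the drug and choose expressing cells at random. Place regions at fixed fractions of each midline, and compare tip and center responses within each cell.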